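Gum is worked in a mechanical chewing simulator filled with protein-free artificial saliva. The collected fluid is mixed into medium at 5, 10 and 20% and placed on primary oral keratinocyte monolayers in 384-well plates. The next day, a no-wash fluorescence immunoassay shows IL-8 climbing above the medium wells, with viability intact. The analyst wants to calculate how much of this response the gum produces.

First measure what gum-free simulator fluid does at 1, 2.5, 5, 10 and 20%. The need follows from what each well contains.

Let Y(d,s) be IL-8 at gum dose d and saliva percentage s. Then:

Y(d,s)/Y(0,0) = [Y(0,s)/Y(0,0)] × [Y(d,s)/Y(0,s)].

The usual fold change over medium is thus a vehicle factor multiplied by a gum factor, and diluting the fluid changes both. At 5–20%, saliva salts alone can push the first factor as high as about 15 without reducing viability. Inactive gum could therefore produce a convincing curve.

To isolate the second factor, fix s by topping up with blank saliva, and divide by that matched blank. Because strong background can also mask responses, use the highest s whose vehicle factor meets a tolerance preset from control scatter. If none does, extract in medium or qualify 3D tissue, where IL-8 tends to be steadier.

The vehicle factor varies with recipe, cytokine and model, and its size is poorly established. Measure it across donors, and verify that an inflammatory control still works.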